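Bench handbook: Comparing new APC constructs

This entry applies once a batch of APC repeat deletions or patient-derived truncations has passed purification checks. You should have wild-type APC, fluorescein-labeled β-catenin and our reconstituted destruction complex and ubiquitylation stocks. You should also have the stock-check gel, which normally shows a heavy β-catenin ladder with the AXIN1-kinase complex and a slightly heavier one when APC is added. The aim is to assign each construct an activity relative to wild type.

Partially inhibit GSK3 in all tubes being compared, using 5 µM CHIR-99021, 5 mM ATP and 30 minutes as starting conditions. At full kinase activity, AXIN1 supports so much ubiquitylation that partly active constructs disappear into the baseline. Inhibition lowers that baseline preferentially, giving about sixfold wild-type stimulation. Skip it if your uninhibited window is already wide.

1. Mix 1 µM phosphatase-treated labeled β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin with 200 nM APC or buffer. Add inhibitor before ATP so that phosphorylation is slowed from the outset.
2. Pilot wild type and buffer at 0 to 20 µM inhibitor, equalizing DMSO and stopping at 15, 30 and 60 minutes. The suggested dose rests on little evidence and needs local confirmation.
3. Scan the fluorescein channel, because a ubiquitin signal also includes free chains and modified APC. Calculate f as signal above the di-ubiquitylated band divided by total lane signal. A higher cutoff would penalize APC, which yields shorter chains on more molecules.
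4. Adopt the dose and time giving the highest f(wild type)/f(buffer). Require measurable buffer signal and remaining substrate so that the ratio is meaningful. Repeat the pilot after changing kinase or ATP levels, as the inhibitor is ATP-competitive.
5. Assay every construct and both references at that dose on three independent occasions. Record [f(construct) − f(buffer)]/[f(wild type) − f(buffer)], which sets buffer to zero and wild type to one.
6. Include kinase-dead GSK3β or a tube lacking the AXIN1-kinase complex. Low-micromolar CHIR-99021 cannot serve as the negative control because the reaction continues.
7. Blot for the phosphodegron to verify that phosphorylation follows the same pattern, and check that the ranking holds at 60 minutes.
8. Report tiers, since intermediate constructs may be indistinguishable. Follow up in cells, because defects that depend on other factors, such as loss of the β-catenin-inhibitory domain, look normal here.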